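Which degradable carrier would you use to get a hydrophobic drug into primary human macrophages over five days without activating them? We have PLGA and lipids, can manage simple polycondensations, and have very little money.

I'd use your PLGA. Macrophages readily engulf it, it is fairly inert when clean, and it usually retains hydrophobic drugs better than liposomes do. Acid-terminated 50:50 polymer of about 10 to 20 kDa is a good start.

Dissolve 50 mg with 2.5 mg drug in 2 mL dichloromethane, sonicate on ice into 10 mL of 1 to 2% PVA, and evaporate for four hours, aiming for 200 to 300 nm. Remove drug crystals with a brief slow spin, wash three times, and measure loading. Try 10 to 100 µg/mL particles for four hours, then wash and follow the cells. Check release in medium containing serum first, since saline can hide rapid leakage.

Endotoxin is the main activation risk, so use pyrogen-free water and bake glassware at 250°C for an hour. Spend your money on endotoxin testing and a TNF ELISA, comparing untreated cells, blanks, loaded particles, free drug and LPS in three donors. Sample at 6 to 24 hours and on day five, when you should also check viability.

If the drug crystallises out of PLGA or releases too slowly, try phosphatidylcholine liposomes with 20 to 30 mol% cholesterol, redosing at feeds. Avoid cationic lipids, which can be toxic and inflammatory. Making a new polyester would add purification work for little gain. If you do try an α-ketoglutarate polyester, choose 1,8-octanediol over 1,10-decanediol, whose particles can amplify inflammatory responses, and check blanks in your own cells with and without LPS.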